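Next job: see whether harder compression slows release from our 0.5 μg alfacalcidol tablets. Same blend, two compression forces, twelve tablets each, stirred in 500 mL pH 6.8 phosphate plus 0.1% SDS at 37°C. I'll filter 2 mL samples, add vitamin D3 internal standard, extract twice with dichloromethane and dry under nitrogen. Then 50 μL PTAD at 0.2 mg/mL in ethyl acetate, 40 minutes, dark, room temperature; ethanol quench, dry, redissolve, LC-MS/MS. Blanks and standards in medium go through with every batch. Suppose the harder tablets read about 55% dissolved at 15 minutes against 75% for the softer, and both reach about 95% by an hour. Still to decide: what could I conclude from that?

Could incomplete tagging distort this? Each sample holds at most 2 ng of drug, about 5 pmol, against roughly 57 nmol of PTAD, a ten-thousandfold excess. PTAD reacts rapidly with vitamin D dienes, so 40 minutes at about 1 mM is ample. Any fractional shortfall would also be shared by the standards and both tablet groups, so it could not create a 20-point gap that closes by an hour.

Provided the gap clearly exceeds the scatter among the twelve tablets per group, I can conclude that harder compression slows early release in this medium, while leaving the amount released by an hour essentially unchanged.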